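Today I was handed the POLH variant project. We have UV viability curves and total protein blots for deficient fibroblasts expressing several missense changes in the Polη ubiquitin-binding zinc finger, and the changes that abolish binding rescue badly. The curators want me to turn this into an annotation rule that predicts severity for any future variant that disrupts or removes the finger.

The rule would assume that a damaged finger equals an absent one. I can't assume that, because UBZ missense proteins can accumulate poorly on chromatin while a nuclear-targeted truncation without the finger rescues much better.

So I need residues 1–511 plus a C-terminal nuclear localization signal, and a full-length PIP2 mutant to account for the missing PCNA contact. In stable pools with matched expression, I'll take the dose at 37% survival and score each loss as (wild type − construct)/(wild type − vector).

Our blots don't show where the protein is. Every construct needs detergent extraction and micrococcal nuclease release, with and without UV, followed by blots of all fractions. Where a variant is chromatin-poor and worse than the truncation, I won't assign the excess to ubiquitin binding. That estimate comes from truncation versus PIP2 mutant.

I'll also check for masking by PCNA binding: does the truncation with PIP1 and PIP3 mutated rescue less than the full-length triple PIP mutant?

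A blanket rule looks unsafe. Substitutions may differ, my fragment loses regulatory sites too, and natural truncations won't have my added nuclear signal.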